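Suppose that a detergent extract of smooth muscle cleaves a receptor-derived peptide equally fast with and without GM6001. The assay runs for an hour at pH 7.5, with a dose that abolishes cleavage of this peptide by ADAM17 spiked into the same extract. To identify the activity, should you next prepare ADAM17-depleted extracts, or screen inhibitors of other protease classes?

Model answer: Dismissing an enzyme because a drug changes nothing is risky whenever the enzyme might still be working. In living vascular smooth muscle cells, days of FAS shedding largely survive GM6001 despite depending on ADAM17. That discrepancy is unexplained, and stable knockdown has to decide such cases.

The error requires some doubt that the drug stops the relevant reaction. Here the spiked enzyme removes that doubt, because the substrate, mixture and conditions are identical, and there are no intact cells. The resistant activity therefore belongs to something else.

Go on to serine, cysteine and aspartic protease inhibitors, each against its vehicle. Depleting ADAM17 is unnecessary.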